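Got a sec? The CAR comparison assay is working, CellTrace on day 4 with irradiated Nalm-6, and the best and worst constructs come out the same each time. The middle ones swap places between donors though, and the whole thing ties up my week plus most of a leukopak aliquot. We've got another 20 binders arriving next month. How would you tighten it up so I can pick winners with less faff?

I'd screen the new binders with a small overnight killing assay, then put only the best five or six through repeated tumor challenge. Stop trying to order the middle ones: if they swap between donors, they're probably tied within your assay's resolution.

Make the cells in one batch, starting with about half a million T cells per construct, and carry your current best, a middling one, your worst and untransduced cells as references. Freezing the leukopak as small vials of isolated T cells saves thawing more than you need. Aim for similar, modest transduction, around 20 to 40%, and equalize CAR-positive percentages with untransduced cells, since expression differences can shuffle rankings.

For the screen, plate 10,000 unirradiated GFP-luciferase Nalm-6 per well with CAR-positive cells at 1:1, 1:3 and 1:9, in triplicate without added cytokines. That takes under 50,000 CAR cells per construct, and the low ratios stop everything looking equally good. Read luminescence at 24 hours, or count survivors by flow if you lack the luciferase line. Add antigen-knockout targets to catch nonspecific binders, and save supernatant for IL-2, which helps separate equally good killers. One stain of unstimulated cells for CD25 and PD-1 will flag likely tonic signaling.

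Run two donors side by side, normalize to your best reference within each, and advance whatever does well in both. For the finalists, use three donors, add fresh Nalm-6 every three or four days for three or four rounds, and count T cells and tumor with counting beads. It takes longer but needs little bench time, and tests persistence, which overnight killing misses.

Before the binders arrive, check that the short assay separates your known best and worst. If it doesn't, keep your day 4 assay, shrink it to 20,000 CAR cells per well, and replace CellTrace with absolute CAR-positive counts.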